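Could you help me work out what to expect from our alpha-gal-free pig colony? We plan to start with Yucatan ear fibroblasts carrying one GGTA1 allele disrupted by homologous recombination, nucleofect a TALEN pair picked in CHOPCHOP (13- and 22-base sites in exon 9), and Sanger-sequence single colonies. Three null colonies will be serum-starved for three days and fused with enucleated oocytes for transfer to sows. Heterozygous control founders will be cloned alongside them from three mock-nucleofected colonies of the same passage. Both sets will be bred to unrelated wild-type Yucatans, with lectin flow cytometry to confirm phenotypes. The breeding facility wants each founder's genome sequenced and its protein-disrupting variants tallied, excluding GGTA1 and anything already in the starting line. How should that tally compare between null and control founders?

Consider what one fibroblast goes through. After the pulse, it makes TALENs for a few days, until the construct is degraded or diluted. They could cut elsewhere, and a 13-base site alone does recur in a pig genome. However, efficient cutting needs two FokI domains brought together by suitably oriented and spaced sites. Such near-matches are rare, most are noncoding, and few would be cut in any one cell. Shifting the tally appreciably would take several coding hits per colony, whereas I would expect usually none.

The cell then divides for weeks, rests in low serum and is reprogrammed in an oocyte. Its founder inherits that cell's private mutations, including ones too rare to appear in bulk sequencing of the starting line. These could separate cloned from naturally bred pigs, but your controls pass through the same pulse, colony bottleneck and cloning. By then, the nuclease is long gone from the null cells.

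Expect about the same tally in both sets, roughly zero to a handful of protein-disrupting variants per founder, depending on whether you count damaging missense changes. Founders from one colony will share many of their variants, and colony-to-colony differences should outweigh any TALEN contribution.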